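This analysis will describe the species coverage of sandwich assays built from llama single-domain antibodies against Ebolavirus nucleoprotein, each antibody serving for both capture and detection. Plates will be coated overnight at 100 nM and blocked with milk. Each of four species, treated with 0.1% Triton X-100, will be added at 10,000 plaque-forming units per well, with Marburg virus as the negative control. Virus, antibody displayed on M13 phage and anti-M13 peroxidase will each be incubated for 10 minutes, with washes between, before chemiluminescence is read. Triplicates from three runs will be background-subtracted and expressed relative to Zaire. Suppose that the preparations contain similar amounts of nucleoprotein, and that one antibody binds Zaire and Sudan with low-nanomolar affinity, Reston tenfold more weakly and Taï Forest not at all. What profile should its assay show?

The assay should give strong signals for Zaire and Sudan, a weaker but probably clear signal for Reston, and background for Taï Forest and Marburg. Zaire will be 100% by definition, Sudan should be of the same order, and Taï Forest should be near zero after subtraction.

This profile follows from the structure of the antigen. Triton X-100 disrupts the viral envelope and exposes nucleoprotein, which remains assembled in polymers with many copies of each epitope. Capture therefore leaves plenty of sites free for the same antibody on phage. With similar amounts of nucleoprotein in each well, differences between species will mainly reflect recognition by the antibody.

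The Reston signal will not be expected to equal exactly one tenth of the Zaire signal. A polymer can attach to many coated antibodies at once, which compensates for weaker individual bonds during capture. Detection is likely to be more sensitive to affinity, particularly if most phage carry few antibody copies and weakly bound phage are lost during washing. The ten-minute incubations may also stop short of equilibrium, so the size of the drop will depend on whether Reston binds more slowly or dissociates faster. These effects will set the height of the Reston signal, but are unlikely to alter the overall pattern. Multiple attachment cannot rescue Taï Forest, because there is no binding to strengthen.

A species will be scored as detected if its signal consistently exceeds the Marburg control by more than the replicate variation in all three runs. Percentages will be calculated against Zaire within each run and reported as relative assay responses at 10,000 plaque-forming units per well. On the expected result, the assay will be described as covering Zaire and Sudan well, detecting Reston less efficiently and missing Taï Forest.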